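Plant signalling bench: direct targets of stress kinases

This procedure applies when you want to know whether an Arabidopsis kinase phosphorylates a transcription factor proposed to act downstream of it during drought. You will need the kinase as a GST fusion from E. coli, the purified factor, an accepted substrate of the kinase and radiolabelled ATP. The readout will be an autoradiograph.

The customary test accepts a band on the factor provided that the control substrate is labelled too, but that control only demonstrates active enzyme. Human VRK1 radiolabels its established substrate BAF equally with or without GST, yet labels free histone H3 detectably only as the fusion. This is not established for plant kinases, which cannot be presumed exempt.

1. Obtain GST-free kinase before making any claim, because another batch of fusion could repeat the same artefact. Cleave the tag and clear away GST and protease, or express a His-tagged or FLAG-tagged version.
2. Adjust both forms to one molar concentration, so that enzyme amount cannot explain a difference.
3. Assay each on the factor and the accepted substrate in the same session. Using both substrates distinguishes selective loss from a damaged enzyme.
4. Choose an exposure short of saturation, since overexposed bands look alike.
5. Treat loss of the factor's band alone as dependence on the GST preparation. Pursue the factor as a direct target when its band persists without GST.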